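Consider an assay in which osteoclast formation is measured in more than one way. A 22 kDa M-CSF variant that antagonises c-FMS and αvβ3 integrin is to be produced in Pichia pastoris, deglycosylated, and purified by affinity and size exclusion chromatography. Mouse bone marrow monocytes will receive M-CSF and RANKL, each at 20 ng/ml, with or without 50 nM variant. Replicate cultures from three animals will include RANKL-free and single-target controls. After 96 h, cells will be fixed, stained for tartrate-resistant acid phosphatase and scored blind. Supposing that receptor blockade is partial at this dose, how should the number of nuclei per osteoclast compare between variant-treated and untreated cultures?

Nuclei accumulate in an osteoclast by fusion, which needs enough precursors, their commitment under RANKL, and migration into contact. Signalling through c-FMS supports proliferation and survival, while αvβ3 supports spreading and movement. Partial blockade should therefore leave cells differentiating but completing fewer fusions by 96 hours.

I would first ask whether the preparation could mimic this through toxicity. Pichia material can carry mannans, and purification can introduce endotoxin, deglycosylating enzyme or eluent. However, size exclusion removes small eluents, and the two columns should clear most of the rest. At 50 nM you are adding only about 1.1 µg/ml protein, so a residue would have to be very potent. Endotoxin could be, although it would alter differentiation more than kill cells. Similarly prepared single-target proteins help expose a shared contaminant, and an endotoxin assay covers batch differences. General toxicity is unlikely, and some cell loss in RANKL-free wells would not prove it, because c-FMS blockade itself reduces survival.

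The protein could also aggregate after deglycosylation and cluster c-FMS, acting as an agonist. Reversing the result would take a substantial active fraction, which is unlikely in a size-purified antagonist unless it is stored badly.

Finally, the plastic becomes coated with serum vitronectin, so integrin blockade could loosen cells that are then lost during fixation and staining washes. With partial blockade and other integrins available, that should be modest, and a look at the wells before washing will confirm it. Fixation and phosphatase staining should otherwise treat both groups alike, and counting nuclei avoids mistaking poor spreading for poor fusion.

I would expect fewer nuclei per osteoclast with the variant, with fewer large cells and more mononuclear or binuclear stained cells. Osteoclast number will probably fall too. If you count only cells with at least three nuclei, the mean will understate the inhibition, so report the distribution as well.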